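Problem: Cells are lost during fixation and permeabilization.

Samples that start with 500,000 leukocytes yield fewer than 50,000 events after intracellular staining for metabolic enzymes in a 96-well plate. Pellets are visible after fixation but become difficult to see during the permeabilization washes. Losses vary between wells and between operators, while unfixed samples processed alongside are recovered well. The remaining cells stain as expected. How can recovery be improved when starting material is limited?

The cells are most likely being discarded with the washes, because permeabilized cells sediment poorly and form loose, translucent pellets. After fixation, spin at 800 to 1,000 g for five minutes in V-bottom plates. Standardize removal to one smooth flick, or aspirate leaving 20 to 30 µL.

Adhesion to plastic is the next suspect. Use polypropylene plates, include 0.5 to 1% BSA in the washes, and wash only twice after staining.

To distinguish these, respin the discarded washes from a spare sample and count the cells. If few are present, suspect adhesion. Also check the forward scatter threshold, since permeabilized cells shrink and can fall below it.

For very scarce samples, add distinguishably labelled carrier cells before fixation, or barcode and pool samples, then recheck antibody titrations.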